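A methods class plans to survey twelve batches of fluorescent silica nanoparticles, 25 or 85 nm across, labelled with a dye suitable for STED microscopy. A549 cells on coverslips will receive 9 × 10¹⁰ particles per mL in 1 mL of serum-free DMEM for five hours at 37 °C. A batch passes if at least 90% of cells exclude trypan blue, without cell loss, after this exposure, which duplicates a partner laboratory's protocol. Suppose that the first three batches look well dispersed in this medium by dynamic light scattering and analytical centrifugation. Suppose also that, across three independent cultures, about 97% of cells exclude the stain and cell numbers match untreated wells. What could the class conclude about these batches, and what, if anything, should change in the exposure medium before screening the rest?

These three batches meet our rule, since 97% exclusion clears the 90% threshold and no cells are missing. Before carrying on, we should ask whether that pass could be hollow.

Could the lack of serum have harmed the cells? Five hours without it has left them attached and excluding dye in three independent cultures, so not by this measure. Could dead cells have floated away, leaving only healthy ones to count? Then numbers would have fallen below those in untreated wells, and they did not. Could the salts in DMEM have clumped the particles? We checked in this very medium, and two different methods agree that they are dispersed.

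We might still be tempted to add serum to make the exposure gentler or more physiological. But adsorbed proteins generally soften the interaction between silica and membranes, so serum could hide the damage we are screening for. It could also change dispersion and uptake, and we would lose the match with our partner's protocol. A later batch might aggregate or injure cells, but that would be a batch difference worth finding under the same conditions.

What about dose? At equal particle numbers, the larger spheres supply (85/25)², or about 12 times, the surface area and (85/25)³, or about 39 times, the mass at equal density. We also have not measured how many particles reach or enter the cells. That would matter if we were ranking intrinsic toxicity by size or claiming that internalized particles are harmless. Our criterion, though, concerns a specified concentration added to the medium, so the pass does not depend on either claim.

We can therefore conclude, with high confidence, that these three batches pass: at 9 × 10¹⁰ particles per mL for five hours, they cause no appreciable loss of membrane integrity or cell number in A549 cells. That does not establish longer-term safety or guarantee the other nine. We should screen those in the same serum-free DMEM and change nothing.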